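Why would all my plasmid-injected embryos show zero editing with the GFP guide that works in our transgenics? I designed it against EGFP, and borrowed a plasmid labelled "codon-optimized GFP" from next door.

Most likely your guide's target isn't in that plasmid. Codon optimization keeps the protein but changes the DNA, and a single change in the PAM or nearby bases can stop Cas9 cutting.

Search both strands of the plasmid sequence for your exact spacer followed by NGG. If the map is doubtful, use your unedited sequencing reads or order whole-plasmid sequencing. If the site differs, borrow a true EGFP plasmid or redesign the guide, and check your primers too.

If it matches, incubate the plasmid with Cas9 and guide for an hour at 37°C, add proteinase K and run a gel. No cutting suggests bad reagents. Good cutting suggests unedited plasmid, probably in the cytoplasm, is swamping your readout. If these are zebrafish, isolate nuclei through a sucrose cushion before extracting DNA and try twice your usual Cas9 and guide dose. Inject about 5 to 10 pg of plasmid and use amplicon sequencing, with your transgenics as a positive control.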